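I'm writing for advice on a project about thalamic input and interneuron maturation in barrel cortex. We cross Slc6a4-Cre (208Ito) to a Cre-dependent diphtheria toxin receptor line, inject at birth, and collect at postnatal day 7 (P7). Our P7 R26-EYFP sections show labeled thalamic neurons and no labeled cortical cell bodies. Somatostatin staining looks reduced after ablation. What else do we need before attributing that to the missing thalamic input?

Map EYFP at birth, and stain for dying cells and microglia every day from injection to P7. This driver weakly labels layer 6 in newborns, but the signal disappears within the week despite permanent recombination. Because little receptor is needed, expect to lose roughly half of the Tbr1-positive neurons there. Their death can crest around P5 or P6 and be almost invisible by your endpoint. Inspect the raphe as well.

Next, count all layers in equal-width strips as percentages of toxin-treated Cre-negative littermates. Use layers 2/3 and 5 as specificity controls if your newborn map shows them unlabeled.

Then separate the lesions by electroporating the receptor into either thalamus or cortex at embryonic day 11.5 and dosing at birth. Credit the thalamus if its ablation reproduces the somatostatin change and layer 6 ablation does not.

The evidence for the size and timing of the loss is thin, so confirm both in your litters. Direct killing is the likeliest cause, although lost thalamic connections may contribute.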